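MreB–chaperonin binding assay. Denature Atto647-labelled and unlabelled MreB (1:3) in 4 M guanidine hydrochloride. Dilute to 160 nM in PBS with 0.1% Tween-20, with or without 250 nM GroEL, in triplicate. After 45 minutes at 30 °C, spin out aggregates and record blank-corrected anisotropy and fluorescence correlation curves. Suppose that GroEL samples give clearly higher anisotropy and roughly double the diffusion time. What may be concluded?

Let's start with the sizes. MreB is about 37 kDa and GroEL about 800 kDa. Diffusion time scales roughly with the cube root of mass, so complete binding of a compact monomer would slow it nearly threefold. A doubling fits substantial binding with some label remaining free, and the higher anisotropy independently tells us that the dye's rotation is restricted.

Could any added protein do this? We would need roughly eight times the effective mass, so sticking to an ordinary small protein would fall short. GroEL at 250 nM is only about 0.2 mg/mL, far too little to change viscosity, and weak incidental contacts would populate little complex. Capturing exposed hydrophobic surfaces is also precisely GroEL's normal function.

Could we be seeing MreB aggregates? We have spun out the large ones, and small survivors would have to be more abundant with GroEL, which generally suppresses aggregation. That is unlikely, and both samples contain the same detergent and residual guanidine.

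We can conclude that GroEL binds a substantial fraction of the refolding MreB in a soluble complex, as expected without ATP. These measurements do not establish affinity, stoichiometry or productive folding.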